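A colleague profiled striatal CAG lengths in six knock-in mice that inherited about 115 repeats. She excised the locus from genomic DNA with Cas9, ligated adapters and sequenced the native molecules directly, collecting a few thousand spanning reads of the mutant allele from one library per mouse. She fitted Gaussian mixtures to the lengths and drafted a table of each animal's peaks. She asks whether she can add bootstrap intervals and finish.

Resample each mouse's reads, refit the mixture, and report intervals for peak position and share, just as she proposes. Separate reactions for every animal become necessary when long repeats are amplified, because peaks can then shift between PCRs, possibly through a few templates founding most of the product. She sequenced native molecules, so each read represents an original template and that source of variation is absent. The bootstrap therefore reflects her actual molecular sampling. One library per mouse is reasonable, and the table can go ahead with those intervals.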